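A microbiologist would naturally assume that protein-bound DNA collects between the two phases of a phenol-chloroform extraction. In some bacteria, though, regions coated with silencing proteins are depleted from that layer, probably because they settle elsewhere. A search for enrichment alone overlooks them.

Chemists cleaning up urine face something similar. A sorbent and solvent that recover most compounds can lose nearly all of certain phenolic acids, possibly because the solvent cannot release them. The chemistry differs, but each purification changes which members of the sample are represented.

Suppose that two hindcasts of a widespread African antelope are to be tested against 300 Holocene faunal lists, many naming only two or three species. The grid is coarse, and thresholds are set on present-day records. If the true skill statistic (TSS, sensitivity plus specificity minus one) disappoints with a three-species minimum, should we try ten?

A stricter purification would deepen any selective loss. The retained lists are the collected layer, and what escapes collection may be predicted-unsuitable country, with its easy true negatives. A further decline could then be mistaken for model failure.

Rich sites, even those lacking the antelope, tend to fall in predicted-suitable cells, although the evidence is narrow and the ecological reason unknown. Provisionally expect lower specificity, TSS and AUC, with higher sensitivity and precision. The next move is to restore all the lists and score both models at every minimum up to ten, while both presences and absences remain plentiful. Look for a stable ranking. Because even rich sites give uncertain absences, favour sensitivity and the Sørensen index, checking them against a model that predicts presence everywhere.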